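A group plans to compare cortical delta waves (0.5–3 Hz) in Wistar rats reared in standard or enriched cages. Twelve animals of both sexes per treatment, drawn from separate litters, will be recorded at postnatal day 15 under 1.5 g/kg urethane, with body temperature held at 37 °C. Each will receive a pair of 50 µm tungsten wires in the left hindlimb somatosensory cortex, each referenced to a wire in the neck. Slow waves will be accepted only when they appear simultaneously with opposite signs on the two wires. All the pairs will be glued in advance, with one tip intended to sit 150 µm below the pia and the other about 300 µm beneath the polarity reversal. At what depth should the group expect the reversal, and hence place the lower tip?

Your natural starting point is the adult pattern under urethane, in which slow waves reverse in the upper layers, roughly 300–500 µm below the pia. Assuming that cortex at day 15 has 85% of its adult thickness, scaling gives 0.85 × 300 ≈ 255 to 0.85 × 500 = 425 µm. A lower tip at about 700 µm would clear that range.

Growth alone is therefore a small correction. Temperature is controlled, and the neck reference, although it can add a common signal, is the same for both wires. Tips 50 µm wide are also small against a separation of 700 − 150 = 550 µm.

However, the reversal is set by where synaptic currents enter and leave the dendrites, which need not scale with thickness. At day 15, delta activity has only recently emerged and upper-layer connections are still maturing quickly. If deeper inputs dominate, the reversal could lie considerably lower. At twice an assumed 400 µm, or 800 µm, both tips would sit above it. Scaling therefore cannot settle the placement.

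Your acceptance rule makes such a miss costly, because real waves with the same sign on both wires would be discarded. If enrichment accelerates maturation and shifts the reversal, a fixed pair could also reject more waves in one group, mimicking a treatment effect.

My best guess is about 400 µm, implying a lower tip at 400 + 300 = 700 µm, but my confidence is too low to recommend gluing on that basis. First measure the depth profile with a laminar probe, or a stepped wire against a fixed surface electrode, in two or three extra day-15 pups from each housing condition under the same anaesthesia. Then glue all the pairs to one spacing, with the lower tip 300 µm below the deepest reversal found.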